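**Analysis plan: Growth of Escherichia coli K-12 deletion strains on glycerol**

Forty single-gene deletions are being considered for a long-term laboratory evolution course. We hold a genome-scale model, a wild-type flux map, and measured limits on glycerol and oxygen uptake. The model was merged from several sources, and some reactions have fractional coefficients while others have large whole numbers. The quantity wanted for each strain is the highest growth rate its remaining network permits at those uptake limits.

**Choice of method**

The way coefficients are written matters when an objective sums over fluxes, as when MOMA minimizes the distance to a wild-type map. Multiplying an equation by a constant divides its flux by that constant and alters its weight in the sum. Such a prediction calls for a distance based on metabolite turnover.

Here we want the highest permitted growth rate, so the objective is the biomass flux alone. Rescaling other reactions, with their bounds adjusted, leaves the attainable growth rates as they were. We will use ordinary flux balance analysis without correction.

**Procedure**

1. We will check the merged model for unbalanced internal reactions and confirm that it cannot make ATP or biomass without nutrients.
2. We will apply the measured uptake limits, allow the medium's salts, close other carbon sources, and set the maintenance energy requirement.
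3. We will maximize wild-type biomass flux subject to the bounds and Sv = 0, where S is the stoichiometric matrix and v the flux vector. The flux map will serve only as a plausibility check.
4. For each deletion, we will use the gene rules to identify reactions left without an enzyme and set both of their bounds to zero.
5. We will maximize biomass again, record the value and solver status, and restore the bounds before the next strain.
6. We will report each maximum per hour and as a fraction of wild type. Values below 0.000001 per hour will count as no growth, and infeasible problems will be listed separately.

**Interpretation**

Several flux patterns may reach the same maximum, but the maximum itself is unique, so no secondary objective is needed. Each value is a ceiling under the model's assumptions, and newly built strains may grow well below it. If a strain exceeds its ceiling, we will remeasure uptake and look for missing reactions.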